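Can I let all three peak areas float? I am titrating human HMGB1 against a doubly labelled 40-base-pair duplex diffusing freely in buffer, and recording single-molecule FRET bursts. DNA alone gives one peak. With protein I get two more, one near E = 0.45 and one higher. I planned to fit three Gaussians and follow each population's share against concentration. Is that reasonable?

Yes. A middle peak is treated as fixed-area background when it appears only with protein and a DNA origami carrier together, and persists across forces, sequences and proteins. Your DNA is a free duplex, so there is no carrier to produce that background.

Fit the three Gaussians with free areas, check the residuals, and plot each area divided by their sum against concentration. Fixing the middle area could hide a real response to protein. Before giving that population a structural name, make the usual checks for dye effects and fast exchange.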